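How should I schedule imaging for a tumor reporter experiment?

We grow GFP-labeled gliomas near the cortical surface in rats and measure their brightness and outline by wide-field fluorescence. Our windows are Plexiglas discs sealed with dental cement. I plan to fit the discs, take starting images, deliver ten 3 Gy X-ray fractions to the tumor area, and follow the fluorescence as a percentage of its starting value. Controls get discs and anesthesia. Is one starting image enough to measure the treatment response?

Extra starting images would leave the larger problem untouched, which is that your discs sit in the beam. A clinical X-ray course can degrade an assembled Plexiglas and cement window. Lost transmission would dim the tumor and blur would alter its outline, so you could score window damage as a response. Your controls would not reveal this, since their discs get no radiation.

Change the order. Randomize rats matched for age and inoculation date, give the full course or sham anesthesia, and only then install discs in both arms, once skin and weight permit. Compare treated with untreated animals on the same days after surgery, abandoning the percentage of starting value. Hold illumination and exposure constant, and track reflectance and vessel sharpness away from the tumor. Make sure controls can complete this schedule before reaching humane endpoints. If you need initial tumor size, use MRI.

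Support for this precaution is limited to preliminary mouse experience. To keep your original order, first verify in living rats that dosed and undosed windows perform alike throughout follow-up.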